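A pharmacologist who sees no calcium entering a cell would reasonably think its channels were shut. But cells carrying disabled ORAI channels can pass that test and still produce calcium pulses, probably supplied by a tiny remaining flow. Those pulses do not prove that the disabling construct has failed.

Fly geneticists meet a similar surprise with Draper, a receptor that helps clear unwanted nerve branches. Its classic "null" mutant still makes some protein and mostly prunes normally, whereas complete loss consistently disrupts pruning. In each field, a tool that reduces something is mistaken for one that abolishes it.

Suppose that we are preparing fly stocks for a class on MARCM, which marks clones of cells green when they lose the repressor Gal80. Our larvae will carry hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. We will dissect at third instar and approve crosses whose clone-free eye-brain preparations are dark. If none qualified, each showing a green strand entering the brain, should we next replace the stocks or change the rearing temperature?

Both options assume that a working inhibitor gives perfect silence. Yet an inhibitor can do its main job while some output persists, and a test demanding nothing at all will then reject it. Gal80 is our counterpart of the disabled channel or the old mutant, and the strand resembles the persistent pulses or pruning. We could spend weeks replacing sound flies.

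These cases need not share a mechanism, and here no stronger tool is required. Bolwig's nerve, the larva's own optic nerve, glows in this system despite Tub-Gal80. Why it does is unknown, but one bundle through the optic stalk is the expected appearance of a clone-free sample.

The next step is therefore to trace the strand in larvae of the full genotype given no heat shock. The nerve should cross the eye disc without cell bodies there, follow the stalk and end in the larval optic neuropil. Suspect missing Gal80 if the whole photoreceptor field glows. If only the nerve does, approve the cross.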